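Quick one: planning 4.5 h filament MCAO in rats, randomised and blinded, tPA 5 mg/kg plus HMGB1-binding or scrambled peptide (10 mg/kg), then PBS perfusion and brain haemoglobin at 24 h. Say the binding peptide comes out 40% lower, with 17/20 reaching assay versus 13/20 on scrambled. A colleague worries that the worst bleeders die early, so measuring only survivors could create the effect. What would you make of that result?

Early deaths can bias a survivor-only measurement, so the thing to work out is which way they would push it. You lose seven rats on scrambled peptide and three on binding peptide. If those are the worst bleeders, the control group has had more of its high values removed, which lowers its mean and narrows the gap between the arms.

To manufacture a 40% reduction, the losses would have to work the other way, selectively removing heavy bleeders from the binding-peptide arm or light bleeders from the controls. With randomised, blinded groups and fewer losses on the binding peptide, nothing here suggests that. Report the losses and their causes by arm, although 17/20 versus 13/20 is too small a difference to establish a survival benefit.

Provided the confidence interval excludes no effect, I would read the result as the binding peptide reducing haemorrhage after delayed tPA. If your colleague is right about which rats die, 40% is more likely to understate the benefit than to overstate it.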